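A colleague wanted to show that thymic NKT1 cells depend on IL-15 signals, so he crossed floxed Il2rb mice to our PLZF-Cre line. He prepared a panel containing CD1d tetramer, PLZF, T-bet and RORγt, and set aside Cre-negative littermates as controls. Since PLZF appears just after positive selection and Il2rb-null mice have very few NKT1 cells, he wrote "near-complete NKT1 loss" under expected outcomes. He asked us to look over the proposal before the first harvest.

The expected outcome should read "roughly normal numbers, stages and subsets". His forecast dates receptor loss from the moment the promoter turns on. In this cross, excision is rare at stage 0, builds through stages 1 to 3 and never reaches every cell. Even excised cells keep some surface CD122 and go on to mature.

The most useful addition is CD122 staining at each stage, paired with a deletion reporter in the floxed allele or with genotyping of sorted cells. He should subtract background fluorescence from both deleted cells and stage-matched controls, then divide the first value by the second. A germline-like forecast is justified only if most cells lose the receptor before they need it. A deleted share that grows with maturation would suggest that excision is continuing and tolerated.

Bcl-2 should drop in deleted cells, but he must not read that as cell loss. We also recommend germline knockouts, examined at four to six weeks to limit autoimmunity. Normal conditional counts would show only that the cells tolerate the reduction achieved.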